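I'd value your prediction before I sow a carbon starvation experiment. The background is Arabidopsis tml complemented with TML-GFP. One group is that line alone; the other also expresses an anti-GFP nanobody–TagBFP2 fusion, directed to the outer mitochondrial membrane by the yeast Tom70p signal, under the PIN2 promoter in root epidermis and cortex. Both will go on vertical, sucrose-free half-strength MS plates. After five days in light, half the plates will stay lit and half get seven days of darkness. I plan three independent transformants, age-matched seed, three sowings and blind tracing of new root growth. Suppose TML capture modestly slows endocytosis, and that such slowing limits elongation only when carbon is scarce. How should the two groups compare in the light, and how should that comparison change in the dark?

I'd start with what the nanobody does. TML-GFP is the plant's only working source of this TPLATE complex subunit, so holding some at mitochondria leaves less for endocytosis at the plasma membrane. That happens in the root epidermis and cortex, which are well placed to restrain elongation of the whole root.

In the light, the seedlings make their own sugar even on sucrose-free plates. On your assumption, modestly slower endocytosis won't limit them, and the groups should grow alike. In darkness, five-day-old seedlings have little seed reserve left and will exhaust their starch within roughly a day. Both groups will slow sharply, and this is when the endocytic deficit should begin to cost growth.

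Could decorating mitochondria with the fusion shorten roots by itself? It would have to disturb respiration or mitochondrial behaviour appreciably. This is a small binder and a fluorescent protein facing the cytosol on a short anchor, an arrangement that cells generally tolerate, and it needn't pass through to the respiratory machinery. A general burden would also show in your lit plates, where roots grow fastest. To mimic your effect, it would have to be silent there and harmful only in darkness. That is conceivable, but nothing here points to it, and it wouldn't alter my prediction.

Mark the tips at transfer and compare only new growth, testing the genotype-by-light interaction across transformants and sowings. Use proportional differences, because the dark increments will be short and mostly laid down in the first few days. I can't put a number on the gap from these assumptions.

I expect about equal root growth in the light. In the dark, both groups should grow much less, with the nanobody lines adding less new root than TML-GFP alone, so their growth relative to the control drops from about one to below one.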